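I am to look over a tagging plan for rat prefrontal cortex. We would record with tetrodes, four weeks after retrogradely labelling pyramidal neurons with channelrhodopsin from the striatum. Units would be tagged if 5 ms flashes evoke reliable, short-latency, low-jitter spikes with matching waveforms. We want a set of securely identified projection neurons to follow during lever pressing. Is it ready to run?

I pause at the pass-or-fail timing limit, since any limit modelled on strong responders can shut out weak ones. In the locus coeruleus, with expression confined to noradrenergic cells, it can discard a third or more of light-excited units, though labs disagree and I would check that locally. Slow responders can be accepted there because the labelled cells appear to inhibit their neighbours, leaving direct activation as the likely reason for a rise in firing.

Could I read a slow rise that way here? No, because these are cortical pyramidal cells, which excite one another. An unlabelled neuron could easily speed up during a long pulse, and timing is what helps me tell it from a labelled one. For secure identities, the strict rule is doing necessary work. I'll approve the plan as written.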